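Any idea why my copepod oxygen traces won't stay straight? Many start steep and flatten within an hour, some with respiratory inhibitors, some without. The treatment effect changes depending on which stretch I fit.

My best bet is that the copepods are settling down after handling. Pipetting provokes escape swimming, and respiration can take an hour or more to subside. Since untreated animals do it too, the inhibitors aren't the main cause. I'd consider these explanations, in order:

- Handling stress would give curved animal traces but straight blanks. Transfer gently with a wide-bore pipette, keep the light dim, and allow one to two hours for settling. Holding animals in filtered water for a few hours beforehand also reduces the raised respiration that follows feeding.
- Equilibration would bend the blanks too, because optodes are temperature sensitive, and bubbles and plastic exchange oxygen with the water. Use bubble-free glass chambers, presoak the sensors, and bring everything to temperature overnight.
- Oxygen depletion or leakage would make traces flatten as oxygen gets lower, through reduced respiration or increasing inward diffusion. Check the seals, and use fewer animals or larger chambers to stay above about 80% air saturation.

To separate these, run blanks, freshly transferred animals and animals rested for two hours in open, submerged chambers, with about four of each. If only the rested animals and blanks give straight lines, it's handling. Add a sealed chamber of nitrogen-sparged water at about 50% saturation, where a steady rise reveals oxygen getting in.

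For the real experiment, use the controls to choose one fitting window, perhaps 90 to 180 minutes, and apply it to every treatment, subtracting blanks from the same interval. Stagger loading so that time since handling and time since dosing both match, and give controls the same solvent. Inhibitors take time to penetrate, so early fits mix their onset with recovery from handling, which would explain your shifting effect.

If the traces never straighten, calculate rates in consecutive 20-minute bins and analyse treatment by time, with chamber as a random effect. That may also rescue your existing runs, provided their blanks are sound.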